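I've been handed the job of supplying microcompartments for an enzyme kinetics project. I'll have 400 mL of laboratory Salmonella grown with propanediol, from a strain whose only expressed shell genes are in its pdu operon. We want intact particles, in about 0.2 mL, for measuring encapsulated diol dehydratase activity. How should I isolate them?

Any isolation keeps some structures and rejects others, so could mine hide a population? That takes different kinds of particle with different recoveries. It happens when Salmonella makes α-carboxysomes alongside Pdu compartments: each standard method misses the other's activity, so the culture must be split for both methods and both assays.

My strain builds only Pdu compartments, though, and those are exactly what the Pdu method recovers. One preparation will do.

I'll wash the cells and lyse them for 50 minutes in the usual B-PER II and lysozyme mixture. After clarifying at 12,000 × g for 10 minutes, I'll pellet at 20,000 × g for 20 minutes, wash, resuspend in 0.2 mL, clear briefly and assay.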